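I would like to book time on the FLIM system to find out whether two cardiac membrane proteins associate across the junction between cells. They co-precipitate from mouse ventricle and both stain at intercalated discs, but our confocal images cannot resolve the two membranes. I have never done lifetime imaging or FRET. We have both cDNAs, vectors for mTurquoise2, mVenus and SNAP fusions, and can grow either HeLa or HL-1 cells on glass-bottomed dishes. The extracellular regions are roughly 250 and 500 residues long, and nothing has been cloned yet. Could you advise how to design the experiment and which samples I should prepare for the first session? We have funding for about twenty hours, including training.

I would start with a cell-mixing experiment. FRET needs fluorophores within about 10 nm, so cytoplasmic tags cannot report across the junction, and your ectodomains could put even extracellular tags out of range.

Fuse mTurquoise2 and mVenus to the respective cytoplasmic tails. Transfect HeLa separately, mix the next day and image 24 hours later. Enrichment of both at mixed contacts, compared with contacts against untransfected cells, supports binding across cells. Include cotransfected cells, since your data equally fit association within one membrane.

Myocytes probably express both, and either might need its partner alongside it to bind across cells. Before accepting a negative, add SNAP-tagged partner to each population in turn and look for recruitment of the neighbour's copy, with SNAP-partner-only cells controlling for self-binding.

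For the first FLIM session, bring live untransfected, donor-only, cotransfected and mixed cells, plus an mTurquoise2-mVenus tandem and an unrelated membrane acceptor control.

Book four hours once expression is confirmed. If contacts enrich, spend the remainder on extracellular tags positioned using a structural model, then confirm in HL-1.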